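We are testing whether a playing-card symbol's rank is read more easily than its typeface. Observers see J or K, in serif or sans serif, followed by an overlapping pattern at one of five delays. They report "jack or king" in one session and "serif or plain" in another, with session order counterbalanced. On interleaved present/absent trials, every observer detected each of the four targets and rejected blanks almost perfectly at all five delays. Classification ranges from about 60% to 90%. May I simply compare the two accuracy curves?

Yes. Such comparisons can mislead when a mask makes certain targets vanish more often and those targets share an answer, because an apparently empty display then hints at the response. Your observers detect all four targets at every delay, so that hint is unavailable.

Keep your settings. Fit a psychometric curve for each observer and judgement, with chance at 50%, and estimate the delay giving 75% correct. Report the mean within-observer difference and its confidence interval. This tells you which distinction survives this mask better for these symbols.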